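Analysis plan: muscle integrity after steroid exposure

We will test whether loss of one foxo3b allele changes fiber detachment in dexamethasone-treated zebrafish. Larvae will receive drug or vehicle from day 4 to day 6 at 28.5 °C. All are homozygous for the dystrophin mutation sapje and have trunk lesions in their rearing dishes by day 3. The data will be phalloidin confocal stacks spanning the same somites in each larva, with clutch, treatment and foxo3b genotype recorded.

A gap in a phalloidin image arises when a fiber bears more load than its attachment can hold and recoils from the somite boundary. Counts therefore reflect both weakness and use. When steroid atrophy is the only insult, larvae can appear undamaged, probably because they move too little to tear anything. Such experiments call for an hour of free swimming at 39 °C before fixation.

Our larvae lack dystrophin and already develop lesions during ordinary rearing. Everyday movement supplies enough load, and heating could push every group toward severe damage and obscure a difference. We will therefore use direct fixation.

On day 6, we will record deaths, anesthetize in 0.2 mg/mL tricaine, and fix in 4% paraformaldehyde at 4 °C for at least 18 hours. Each group will contain at least 20 larvae across three independent experiments. A blinded scorer will classify larvae as having 0, 1–6, or 7 or more detached fibers. We will compare genotypes within each treatment by chi-square test, substituting an exact test if counts are sparse.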